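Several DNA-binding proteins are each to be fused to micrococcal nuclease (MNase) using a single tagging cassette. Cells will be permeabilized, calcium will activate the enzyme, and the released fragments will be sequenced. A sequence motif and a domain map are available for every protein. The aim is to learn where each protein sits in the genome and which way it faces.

Each fragment end records a place where MNase touched DNA. A tethered enzyme can touch only what lies within reach of its attachment point, and the design follows from this.

1. The tether must first span the gap between the tagged terminus and DNA. If a folded domain holds that terminus away, shortening the linker from about 33 residues to 8 may abolish cutting.
2. Any flexible tail adds to the tether. When the tail is long, trimming the linker barely changes reach, so cuts need not sharpen.
3. A shared cassette must tolerate both geometries. Use about 33 mostly hydrophilic residues: eight vector-encoded residues, then 3×FLAG and a few joining residues, all between protein and MNase.
4. One-sided cutting requires an anchor that favors one flank. Tag the terminus held nearest DNA, and try the other if cuts are symmetric. Symmetry alone does not imply unoriented binding.
5. Enzyme at a bound site cuts quickly, while stray cuts can accumulate. Call sites and orientation about 30 seconds after adding calcium, and validate late, poor-motif peaks independently.
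6. Opposite orientations cancel when pooled, and weak matches can lack asymmetry. Align strong motif matches (p < 0.001) by strand and average fragment ends per base across 100 bp.
7. Sequencing depth and accessibility also affect counts. Calculate normalized signal = counts × genome size / mapped fragments, then subtract an equally normalized free nuclear MNase control.
8. Confirm enrichment at known sites over random regions, expecting severalfold to tens of fold, before comparing flanks. If an expressed fusion does not cut, lengthen its linker before doubting binding.

The reach explanation is plausible but unproven. Evidence is limited to a few yeast proteins and does not separate linker length from composition, so test any shorter linker beside the long one for each protein.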